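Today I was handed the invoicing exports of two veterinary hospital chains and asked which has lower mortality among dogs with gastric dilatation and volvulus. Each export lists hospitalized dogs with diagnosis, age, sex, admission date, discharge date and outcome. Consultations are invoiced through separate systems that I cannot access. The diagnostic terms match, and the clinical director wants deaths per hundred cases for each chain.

These dogs can die within an hour of arriving, so I need to ask how each chain invoices that hour. If one opens a hospital stay and the other charges only a consultation, the same death appears in just one export. Simply dividing deaths by cases would punish the chain with fuller records.

I will ask both billing offices and plot deaths by day of stay, looking for a shortage on day zero. If they record early deaths alike, the ordinary rate will do.

Otherwise, since I cannot recover consultation deaths, I will remove all dogs whose stay began and ended on one date, survivors included, from both chains. Mortality becomes (deaths − same-day deaths)/(cases − same-day cases). I must use the dates, because invoices may round a few hours up to one day. Then I will standardize by age and sex, keep referrals handled consistently, and present the ratios before and after exclusion.

This reasoning comes from human heart attack records, and I do not know how much it matters in dogs. Exclusion also understates mortality and hides differences in initial stabilization, which the director should hear.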